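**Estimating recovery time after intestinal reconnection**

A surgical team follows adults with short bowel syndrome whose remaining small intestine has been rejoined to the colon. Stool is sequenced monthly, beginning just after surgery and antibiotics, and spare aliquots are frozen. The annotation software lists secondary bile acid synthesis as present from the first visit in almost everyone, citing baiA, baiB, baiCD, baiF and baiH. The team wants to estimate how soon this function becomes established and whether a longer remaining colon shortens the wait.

The telling detail is that baiE is missing from the software's evidence. The five listed genes can occur together in stool containing almost no secondary bile acids, probably because nonproducers carry homologs of each. Accepting their agreement would place recovery at the first visit and could erase any effect of colon length. The visits must be reclassified before any curve is fitted.

Begin by realigning the reads to all eight Bai proteins, with homologs as decoys. Include Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the uncultured Oscillospiraceae CAG:103 and UBA11811. The last group can supply most human gut baiE, so omitting it may hide recovery. Looser matching is a poor substitute, since it picks up baiE-like genes outside complete operons. With these references, start at 80% identity over 30 residues and two independent fragments per gene.

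Next, view the genes sample by sample, noting which persist without the rest. Score a visit positive when baiE accompanies baiG or baiI, and confirm that the common five are there too. Score it negative when baiE, baiG and baiI are all undetected. Inspect alignments for other patterns, and let baiE determine the final category, because some producers lack a recognizable baiG or baiI.

Then assess depth. Expected fragments equal roughly read pairs × carrier abundance × gene length / genome length. Twenty million pairs, 0.05% abundance, a 500 bp gene and a 3.5 Mb genome yield only about 1.4, so early colonization can be missed.

The evidence for these markers is slim, and the cutoffs are provisional. Assay some aliquots, expecting substantial deoxycholic and lithocholic acids in positives and mainly primary bile acids in negatives.

Finally, place establishment between the first positive visit and the preceding negative one. Fit an interval-censored model with colon length as a predictor, right-censoring patients who never turn positive, and repeat it without uncertain visits or shallow negatives.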